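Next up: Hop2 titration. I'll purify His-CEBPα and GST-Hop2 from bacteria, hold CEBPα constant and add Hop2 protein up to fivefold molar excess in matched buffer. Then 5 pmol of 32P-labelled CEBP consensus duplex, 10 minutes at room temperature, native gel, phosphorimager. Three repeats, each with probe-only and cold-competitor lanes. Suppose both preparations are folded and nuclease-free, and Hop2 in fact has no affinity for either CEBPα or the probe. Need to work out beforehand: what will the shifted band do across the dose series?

The shifted band should stay the same. If Hop2 binds neither CEBPα nor DNA, it cannot sequester either one or join the complex, so the binding equilibrium is identical in every lane.

Could the GST tag, or just the extra protein, weaken the shift and look like inhibition? GST would have to bind the probe or the bZIP domain, and it has no appreciable tendency to do either. It dimerises with itself, which leaves CEBPα alone. A fivefold excess over picomoles of CEBPα is roughly a few micrograms at most, comparable to the BSA routinely added as carrier and far too little for crowding. Matched buffer keeps salt and glycerol constant, and folded, nuclease-free preparations make aggregation or probe loss unlikely.

So I expect a flat titration across all three repeats. The CEBPα–DNA band will keep its position and intensity within pipetting scatter, with no supershift and no rise in free probe. Probe-only lanes will show just free duplex, and excess cold competitor will largely abolish the shift.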